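A figure calculated from unlike parts can conceal what one of them is doing. Frozen cartilage microtissues thawed straight into serum-free medium can lose their surface cells, probably because the osmotic pressure from proteins drops abruptly. Overall viability stays high, since most cells lie inside, and imaging is needed to locate the damage.

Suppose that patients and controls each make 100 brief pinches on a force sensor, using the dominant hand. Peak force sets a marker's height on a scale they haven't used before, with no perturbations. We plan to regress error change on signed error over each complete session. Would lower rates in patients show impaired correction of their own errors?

A session, like a microtissue, has distinct regions that one number blurs. Settled pinches correspond to the surface that we want to see, and scale learning to the interior that masks it. Here, though, even a few trials can dominate, because their errors are large. In cursor aiming they lower the rate. Suspect the same for pinching, where slower acquisition could pass for impaired correction.

Base the comparison on each person's steady state:

1. Calculate the robust mean of the last ten errors and its 95% confidence interval.
2. Repeat, adding one earlier trial each time, and keep the window with the narrowest interval.
3. Confirm that its errors are flat and near zero.
4. Robustly regress error change on error there, with an intercept, and report the negated slope. If learning was depressing the original rate, this one should be higher.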